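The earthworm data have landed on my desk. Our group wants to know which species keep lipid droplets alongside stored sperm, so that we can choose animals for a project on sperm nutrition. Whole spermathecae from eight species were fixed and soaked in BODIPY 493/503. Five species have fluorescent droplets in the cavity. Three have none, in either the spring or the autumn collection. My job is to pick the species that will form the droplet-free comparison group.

What would make a cavity dark? Either it holds no droplets, or the dye stopped at the wall of the sac. Two collections cannot separate those explanations, because a species brings the same wall to both. Nor can the five bright species speak for their relatives' permeability. I do not know whether earthworm spermathecae ever exclude dye, so all three candidates are unknown until I check.

My priority is therefore to tear a small hole in more fixed sacs and repeat the stain. I need to see retained contents in transmitted light and collect images close to the tear. One bright species gets torn too, in case handling destroys droplets. Triton would be easier, but it could dissolve what I am looking for.

I will also examine living sacs with differential interference contrast and try Nile Red on torn ones, including the positive control. Visible spheres alone will not establish lipid.

Any candidate whose exposed droplets stain for neutral lipid joins the positives. It enters the comparison group only if both dyes and the label-free images show no such droplets, and even then I cannot call it lipid-free. Conflicting cases stay unassigned.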